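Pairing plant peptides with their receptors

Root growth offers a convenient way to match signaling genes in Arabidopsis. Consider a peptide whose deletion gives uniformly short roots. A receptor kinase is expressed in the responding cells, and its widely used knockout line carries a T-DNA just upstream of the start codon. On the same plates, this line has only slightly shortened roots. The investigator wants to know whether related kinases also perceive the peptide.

Establish that the knockout lacks protein before crossing in mutations in related kinases. An upstream insertion leaves the coding sequence intact, and a little receptor may sustain most growth. Stronger defects in a double mutant would then be ambiguous.

Blot seedling roots alongside wild type. If doubt remains, delete the coding region and confirm protein loss. Grow both receptor alleles, the peptide null and wild type together, measuring how often and how severely roots are shortened. Turn to other kinases only if the verified null still falls short of the peptide mutant.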